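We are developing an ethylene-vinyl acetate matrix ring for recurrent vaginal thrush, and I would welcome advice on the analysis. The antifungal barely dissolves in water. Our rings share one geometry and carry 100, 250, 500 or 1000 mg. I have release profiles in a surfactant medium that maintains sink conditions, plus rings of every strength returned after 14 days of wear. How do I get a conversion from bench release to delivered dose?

Plan on four conversions, one per strength. Surfactant keeps drawing drug out, whereas the scant fluid around a worn ring may reach its solubility limit. Removal of dissolved drug then sets the dose, and a universal conversion would credit stronger rings with delivery they never achieve.

1. Repeat the bench test without surfactant. Curves that coincide warn of a ceiling.
2. Extract the returned rings and calculate the milligrams lost. Similar losses across strengths, well below sink release and with plenty left inside, confirm it.
3. Describe each sink profile as a burst plus fast and slow pools that sum to the loading: P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)).
4. Replace α and β with α/(1 + γ) and β/(1 + γ). Adjust only γ until P(14 days) equals that strength's mean loss.
5. Fit γ against loading, and use the relationship only between 100 and 1000 mg.

This approach rests on one silicone progesterone product, so your drug and polymer need their own check. Leave out the 500 mg ring and see whether you can predict its loss.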